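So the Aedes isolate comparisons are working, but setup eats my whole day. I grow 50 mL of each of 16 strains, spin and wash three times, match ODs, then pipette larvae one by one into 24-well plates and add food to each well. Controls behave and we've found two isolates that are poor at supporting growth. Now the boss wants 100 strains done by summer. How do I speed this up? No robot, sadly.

Shrink the cultures and screen in batches, saving your full protocol for the hits. You almost certainly need far less than 50 mL, and handling strains in plates removes most of the tube work.

1. Grow 1 mL cultures in a 96-deep-well block with a breathable seal and fast shaking. Use duplicate wells if your dose requires it, and leave blanks between strains to reveal cross-contamination.

2. Spin the whole block at about 3,000 to 4,000 g for 10 minutes, within its rating, and wash once with a multichannel. Check that the final supernatant, filter-sterilized, doesn't support larval growth. Without a plate rotor, use microcentrifuge tubes.

3. Read ODs in a plate reader and let a spreadsheet calculate dilutions. If a pilot shows that a fivefold dose range makes little difference, use one fixed dilution and just record the ODs. If you dose near 10^8 CFU/mL, pilot about 10^3 too, since heavy inocula may hide poor strains, probably by feeding the larvae. Starting low only suits isolates that multiply in the wells, so plate water and washed larvae from any that fail.

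4. Mix sterile food and water in bulk, keep it stirring, and dispense with a repeating pipette and a wide tip. You can fill plates the day before.

5. Dilute newly hatched larvae to about one per drop, spot them onto a sterile dish and transfer the singles. Faster still, dispense roughly five to ten per well in six-well plates, scale the food, and count them from photographs. The well then becomes your replicate, so keep single larvae if you need individual development times.

First rerun your 16 strains this way. If the two poor isolates still stand out, do 25 strains a week, which covers all 100 twice in eight staggered runs. Start with 12 individual larvae or three group wells per strain, and include a good isolate, a poor one and axenic controls every time. Reshuffle strains for the second pass, then confirm hits with your current method at the screening dose.

Make a glycerol master plate for each batch, with spare copies, so inoculation takes minutes. Start building up egg papers now too, since egg supply could be your next bottleneck.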